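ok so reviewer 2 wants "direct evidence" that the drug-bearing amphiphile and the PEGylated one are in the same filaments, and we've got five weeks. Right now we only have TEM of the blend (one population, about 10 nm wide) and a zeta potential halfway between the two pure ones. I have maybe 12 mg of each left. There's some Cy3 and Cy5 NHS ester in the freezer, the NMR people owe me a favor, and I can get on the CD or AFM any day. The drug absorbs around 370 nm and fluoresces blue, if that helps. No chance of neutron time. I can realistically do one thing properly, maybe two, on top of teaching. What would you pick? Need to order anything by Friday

I'd do FRET, using the drug as your donor, because transfer reports proximity within a few nanometers. Cy3 and Cy5 overlap poorly with blue emission, so order Alexa 488 NHS ester by Friday. Check that your PEGylated amphiphile has a free amine, and if not, order an amine-bearing or prelabeled version now.

Label 1 to 2 mg, purify by HPLC, and dope it into your usual blend at 1, 2 and 5 mol% before assembly. Excite at 370 nm and scan from 400 to 650 nm, keeping absorbance below 0.1 with a short path cell so you stay above the assembly threshold.

Look for drug quenching plus sensitized green emission. Compare against blends lacking dye or drug, separately assembled filaments combined just before reading, and the blend dissociated in organic solvent. Strong transfer only in the coassembled sample is your figure. Check by TEM that labeling preserves the filaments.

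Make CD your second experiment, since it takes an afternoon. A blend spectrum differing from the weighted sum of the pure ones supports mixed packing, though a match doesn't exclude it.

If the drug is too quenched in filaments, and both amphiphiles have amines, label them with Cy3 and Cy5 instead. I'd save the NMR favor, because filament signals are usually too broad for a straightforward NOESY.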